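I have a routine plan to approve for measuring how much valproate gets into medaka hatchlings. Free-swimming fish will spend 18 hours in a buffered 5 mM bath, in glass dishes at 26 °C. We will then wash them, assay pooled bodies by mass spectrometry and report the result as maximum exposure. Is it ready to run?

I notice that the last moment is assumed to be the highest, with nothing observed beforehand. Animals keep processing whatever we start in them, so an early rise can disappear unseen. I think of stressed mice scored as not ovulating because the upper oviduct is empty by morning, when their eggs were probably released early and have travelled onward.

My drug could likewise have passed through before I look. I would then understate exposure and attribute any lasting harm to too small a dose.

In week-old zebrafish, a steady bath need not produce a steady body level. Valproate can reach only about 2.5% of the bath at one hour and a third of that by 18 hours, possibly owing to metabolism. Reports disagree even for zebrafish, so for medaka this is a suspicion to test. Before approving, I'll request samples at five minutes and 1, 3, 8 and 18 hours, six fish per pool, on three days. We'll calibrate down to 0.1% of the bath and include a dip-and-wash control, since carryover could rival such low uptake.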